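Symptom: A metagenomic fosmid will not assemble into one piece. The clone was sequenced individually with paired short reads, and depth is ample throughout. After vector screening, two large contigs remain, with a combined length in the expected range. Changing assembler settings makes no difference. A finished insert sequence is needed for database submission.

The telling detail is that two large pieces persist despite ample depth, and have been examined only after vector removal. A repeat could be responsible, but so could two independent inserts alternating with two backbones that the assembler has collapsed. Expected length does not distinguish these, because an extra backbone can still fit within lambda's packaging range of roughly 38 to 52 kb.

Quick checks: Use unscreened reads from a restreaked colony. Four contig ends adjoining vector, instead of two, suggest a double construct. So does median vector depth near twice the median insert depth. These are unvalidated indicators, and coverage bias can distort the ratio.

Diagnosis: Close the circle with long reads, retaining vector and requiring each backbone to be spanned into unique flanks. Verify with an enzyme cutting only once per backbone. Expect one fragment per copy, totaling the assembled size.

Action: Submit inserts separated by vector as independent sequences. Merge contigs only when reads or a sequenced PCR product connect them without vector. Otherwise, state that their linkage is unknown.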